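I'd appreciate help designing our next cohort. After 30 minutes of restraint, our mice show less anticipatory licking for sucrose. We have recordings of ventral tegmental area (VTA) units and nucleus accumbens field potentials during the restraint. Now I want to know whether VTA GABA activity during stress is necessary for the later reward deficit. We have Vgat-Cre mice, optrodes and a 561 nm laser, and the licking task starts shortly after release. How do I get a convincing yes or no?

Most people would express Arch, confirm that a short pulse stops spiking, and illuminate throughout restraint. But eArch3.0 inhibition of these cells can wear off within a minute. If the deficit persisted, you might dismiss neurons that had been firing for most of the stress.

Use eNpHR3.0, which can remain effective for the whole half hour. The evidence is sparse and results across labs are mixed, so verify it in a pilot.

1. Inject about 0.5 µL of Cre-dependent AAV5-eNpHR3.0 into each side of the VTA. Prepare fluorophore-only controls and wait at least four weeks.

2. Deliver about 10 mW through 200 µm, 0.22 NA fibers, with equal power and duration for controls. If you lower the power to limit heating, recheck persistence.

3. Find responsive units with one-second pulses ten seconds apart. Accept those whose decrease exceeds 95% of the differences from shuffled light-on and light-off bins. This shows only that they respond.

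4. Illuminate continuously for 30 minutes of restraint. Calculate 100 × light-on firing / light-off firing, using bins of seconds for the first minute and of minutes thereafter. Take light-off values during restraint too, since stress alters firing.

5. Test each bin against 100% with Bonferroni-corrected one-sample tests, and confirm that late suppression is about as deep as early suppression. A session average can conceal fading.

6. Look for reduced 2–7 Hz accumbens power during restraint as supporting evidence. Don't expect it during exploration of a familiar cage.

7. Keep recording after light offset, through the time when licking would be tested, because chloride loading and rebound could affect behavior.

Then run both virus groups with and without restraint, and test whether inhibition shrinks the stress-induced deficit. A rescue supports a necessary role. A persisting deficit is informative only if suppression held, and even then the cells may not have been completely silent.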